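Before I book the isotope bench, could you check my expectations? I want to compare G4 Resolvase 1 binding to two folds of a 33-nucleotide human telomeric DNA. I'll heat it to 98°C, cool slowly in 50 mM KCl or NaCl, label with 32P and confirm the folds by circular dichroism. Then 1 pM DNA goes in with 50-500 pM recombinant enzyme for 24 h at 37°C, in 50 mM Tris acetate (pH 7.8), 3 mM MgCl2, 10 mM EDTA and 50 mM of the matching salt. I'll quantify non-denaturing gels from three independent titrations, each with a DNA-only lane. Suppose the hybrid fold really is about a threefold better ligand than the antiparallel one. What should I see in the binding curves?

Let's draw the ideal curves first. With 1 pM DNA, the enzyme is in large excess, so the fraction bound is E/(Kd + E). Errors in active enzyme concentration cancel in the Kd ratio if we use one preparation and it survives equally in both buffers.

But we change the cation along with the fold, so could sodium affect the protein itself? It would need to shift affinity about threefold to mimic or erase our difference. Ionic strength and anion are matched, and swapping these ions at 50 mM usually has modest effects without a specific cation site on the protein. That makes it an unlikely main cause. Titrating a quadruplex that stays parallel in both salts would check it.

We should also ask whether both samples are equally folded. The sodium form is less stable, but roughly half would have to unfold to give even a twofold shift. It should be mostly folded at 37°C, which we can confirm by running the circular dichroism at that temperature in the binding buffer. Intramolecular folding is unaffected by dilution to 1 pM.

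So we should see the potassium curve shifted about threefold to the left, with more DNA bound at each subsaturating enzyme concentration. For illustration, Kd values of 100 and 300 pM give 33% versus 14% bound at 50 pM, and 83% versus 63% at 500 pM. We would report apparent Kd values, extending the titration if either midpoint falls outside that tenfold range.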